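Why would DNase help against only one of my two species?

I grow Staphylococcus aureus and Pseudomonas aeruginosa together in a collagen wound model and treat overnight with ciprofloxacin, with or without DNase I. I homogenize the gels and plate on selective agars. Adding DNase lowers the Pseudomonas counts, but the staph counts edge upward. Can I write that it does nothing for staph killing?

Not yet. Your readout is CFU = N/k, where N is the number of viable cells and k is their average number per colony-forming particle. Staph clusters can outlast a homogenizer, and DNase may loosen them. Halving k adds 0.3 log10 without adding a single cell.

Run vehicle and DNase-only gels beside your two treatments, and count each species in the gels, medium and washes. More staph colonies with DNase than with vehicle suggest dispersal, though growth or reduced competition could also contribute. Image clusters at the top, middle and bottom of the gels, using TOTO-1 and SYTO 60 to confirm that extracellular DNA was degraded.

The deciding check is on the homogenates. If they differ in clumping, remove the ciprofloxacin and briefly digest half of every sample with DNase. This is a reasoned fix that needs validating, so verify that counts plateau, a dispersed control is unharmed, and particle sizes match. Equal counts then mean no detectable added killing.

If the Pseudomonas drop holds in the totals, any dispersal probably makes it an underestimate of the benefit.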